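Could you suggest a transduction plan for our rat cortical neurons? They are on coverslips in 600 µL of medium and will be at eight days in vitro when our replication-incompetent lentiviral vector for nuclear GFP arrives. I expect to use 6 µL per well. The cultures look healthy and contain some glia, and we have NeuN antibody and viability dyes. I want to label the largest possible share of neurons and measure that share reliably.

As neurons mature, they assemble a hyaluronan-rich matrix with openings that can be narrower than a lentiviral particle. Vector by itself is therefore likely to miss some, and I would add hyaluronidase with it.

That day, make a 90 U/mL solution of bovine testicular hyaluronidase in complete medium. Leave 394 µL in each well, add 200 µL of the warm solution and your 6 µL of vector, and rock gently. This gives 30 U/mL. Let the mixture stand on the cells for at least 48 hours before resuming one-third feeds twice weekly.

Expect more labelled neurons without detectably more death, but resist going higher, as 100 U/mL harms cultures this young. The evidence base is small, so include wells at 0 and 10 U/mL too. Check propidium iodide and Hoechst after three and seven days, and at seven days divide GFP/NeuN double-positive cells by all NeuN-positive cells.

Digestion may affect neurites or synapses, so reduce or omit it if your measurements change. Avoid it altogether if you need perineuronal nets preserved.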